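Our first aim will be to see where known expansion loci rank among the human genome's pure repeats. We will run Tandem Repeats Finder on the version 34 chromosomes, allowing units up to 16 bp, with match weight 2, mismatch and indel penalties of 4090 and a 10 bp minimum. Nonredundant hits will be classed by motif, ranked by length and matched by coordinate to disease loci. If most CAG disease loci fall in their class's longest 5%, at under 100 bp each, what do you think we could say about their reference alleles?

You could say that, at most CAG disease loci, the reference allele already contains one of the longest uninterrupted CAG tracts in the assembly, despite being short in absolute terms, at no more than about 33 units.

That reading depends on the hits being pure. Tandem Repeats Finder ordinarily tolerates mismatches and indels, which could join separate tracts and inflate their lengths, but your settings prevent this. At 2 points per match, a single penalty of 4090 takes 2,045 matching bases to repay. A tract under 100 bp earns fewer than 200 points, so it cannot carry even one interruption. Only arrays running to kilobases could absorb one, and these would be far too rare to shift the CAG class's 5% cutoff appreciably. An interrupted locus, such as ATXN1 with its CAT interruptions, will be represented by its separate pure stretches, which is appropriate for your question.

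Ranking within motif classes also makes the comparison fair, since disease loci and background repeats share the same motif, assembly and detection rules. Finding most of them in a group that holds only 5% of the class would be a strong enrichment, and it fits the greater tendency of long, pure tracts to slip during replication and repair.

The ranking describes the particular alleles in the reference. It would support long, pure reference tracts as a useful criterion for choosing candidate expansion loci, without implying that every such tract expands.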